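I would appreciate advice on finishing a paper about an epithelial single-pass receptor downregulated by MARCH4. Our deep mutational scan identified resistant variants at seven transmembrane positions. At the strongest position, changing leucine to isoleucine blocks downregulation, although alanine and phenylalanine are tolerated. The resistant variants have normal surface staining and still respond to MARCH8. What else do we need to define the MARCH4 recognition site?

Your strongest position accepts both alanine and phenylalanine, which would be odd if MARCH4 needed that leucine. Isoleucine may instead be introducing a problem into an otherwise permissive helix. Normal staining and MARCH8 sensitivity do not exclude this, because interference can be specific to one ligase.

Your priority is to exchange the complete hydrophobic segment for polyvaline of matching length. Preserve the boundary anchors, the juxtamembrane sequence on both sides and the cytoplasmic lysines. Confirm that it reaches the surface at about the normal level, or the result cannot be interpreted.

Next, collect geometric mean fluorescence with MARCH4 (P), without it (M) and from receptor-negative cells (B). Compute 1 − (log P − log B)/(log M − log B) for the replacement, wild type and a resistant tail truncation.

Let that comparison set the paper's claim. A wild-type response means the exchanged side chains are unnecessary, although native valines still need checking in a scaffold such as polyleucine. Resistance to MARCH4 with continued MARCH8 sensitivity supports a requirement for the native sequence.

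In either case, scan several residues outside each membrane boundary, where a determinant could also lie. Then replot the transmembrane data using only nonpolar and weakly polar substitutions. Look for positions where nearly every change impairs downregulation, accompanied by effects three, four and seven residues away. Scattered, residue-dependent hits favor interference.

If the replacement proves resistant, finish by putting candidate native residues back into it. Be prepared to detect modest rescue, perhaps only a tenth or a fifth of the normal response.

The evidence for this kind of interference is narrow and does not tell us how common it is, so your replacement has to decide the matter for this receptor. Present altered tilt, register, oligomerization or localization only as possible explanations, and avoid claiming direct contact from staining.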